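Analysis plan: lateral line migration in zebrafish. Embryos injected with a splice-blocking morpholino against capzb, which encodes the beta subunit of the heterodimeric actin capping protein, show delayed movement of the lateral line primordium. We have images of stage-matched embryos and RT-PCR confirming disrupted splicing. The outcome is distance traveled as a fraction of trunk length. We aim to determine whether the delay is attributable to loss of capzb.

The primary rescue will combine capzb mRNA with mRNA for the alpha subunit. The two proteins depend on each other for stability. Although the morpholino does not target alpha, the embryo may have too little available to support added beta, so beta alone could fail even if the delay is specific.

Morphants will receive an irrelevant mRNA, beta, alpha, or both subunits, with total RNA held constant. Control-morpholino embryos will provide the baseline. Alpha and the pair will also be injected without knockdown to reveal overexpression effects. We will titrate beta in the presence of alpha and use the lowest fully effective dose.

Each rescue group will be compared with both the baseline and morphants given irrelevant mRNA. Recovery only with the pair will support a specific, partner-dependent defect. Failure of beta alone will not be classified as evidence sufficient to establish an off-target effect.

Support for this design comes from a different complex in mouse cortex, so we will check its relevance by blotting soluble and total beta with and without added alpha.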